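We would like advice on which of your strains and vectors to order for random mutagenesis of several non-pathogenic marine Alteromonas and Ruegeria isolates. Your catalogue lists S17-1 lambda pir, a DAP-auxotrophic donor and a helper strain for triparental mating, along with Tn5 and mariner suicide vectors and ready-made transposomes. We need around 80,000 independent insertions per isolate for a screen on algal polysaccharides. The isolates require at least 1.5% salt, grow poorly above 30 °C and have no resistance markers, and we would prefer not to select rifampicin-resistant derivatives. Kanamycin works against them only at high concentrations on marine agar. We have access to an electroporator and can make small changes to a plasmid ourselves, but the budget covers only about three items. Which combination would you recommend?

I'd order the DAP-auxotrophic donor, the mariner vector and the Tn5 vector. Omitting DAP removes the donor without marking your isolates. Confirm that it supplies pir and RP4 transfer functions, which makes S17-1 and the helper unnecessary. Transposomes are a fallback if mating fails, since salt-dependent cells often electroporate poorly.

Mariner should suit Alteromonas, while Tn5 may cover the GC-richer Ruegeria better because it doesn't need TA sites. Pilot both in each isolate.

- Sort out selection first. Salts weaken kanamycin, so retest it on peptone and yeast extract agar with 1.5 to 2% sea salts. If background persists, test chloramphenicol at 5 to 30 µg/ml and swap the marker inside the transposon. Gentamicin is also weakened by salt, and tetracycline by magnesium.
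- Mate washed cells at 1:1 and 3:1 donor to recipient, on that agar with 0.3 mM DAP, at 28 °C for six hours and overnight. Prefer the shorter time if yields allow, to limit siblings.
- Wash, then select without DAP, including donor-only and recipient-only controls.
- Check about 20 colonies for distinct insertions and backbone loss, then pool enough separate matings for roughly 150,000 colonies per isolate.

If yields are low, check recipient survival before adding more donors, which can kill by repeated mating. If survival falls with donor excess, use fewer or try expressing the RP4 entry-exclusion gene trbK from the transposon. Protection is unproven in these genera, so check survival and fitness against the original vector.

Build the libraries without algal polysaccharides so that you retain the mutants you want, and use gellan plates if an isolate digests agar.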